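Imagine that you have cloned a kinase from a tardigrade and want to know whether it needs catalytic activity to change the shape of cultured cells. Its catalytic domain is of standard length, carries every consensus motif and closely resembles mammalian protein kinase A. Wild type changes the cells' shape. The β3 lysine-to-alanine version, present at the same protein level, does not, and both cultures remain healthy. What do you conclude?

Ask first what kind of kinase you have. When the catalytic core has strange motifs or big insertions, losing that lysine can leave substantial activity, and you need to assay several mutants to find a dead one. Here the animal is exotic, but the enzyme is entirely ordinary, with consensus motifs and a normal length. You can therefore expect the substitution to bring activity close to background. Keep it as your inactive control and draw the usual conclusion: the shape change very probably requires kinase activity.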